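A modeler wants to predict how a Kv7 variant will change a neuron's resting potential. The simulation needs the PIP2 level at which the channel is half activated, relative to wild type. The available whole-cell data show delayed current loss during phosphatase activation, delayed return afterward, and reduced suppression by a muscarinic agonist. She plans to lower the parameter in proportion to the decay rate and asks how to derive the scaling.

Recovery is delayed too, so exchange may have slowed both ways, hiding an increased PIP2 requirement from both depletion assays. In a simplified one-site model, steady current is I = Imax × P/(P + K), where P is PIP2 and K is her parameter. Slowing both rates equally delays responses without changing K. Saturating PIP2 gives Imax, so the fold gain is F = 1 + K/P. She should therefore measure mean current density at +40 mV with and without PIP5K. With matched subunits, normal surface expression and full rescue, a gain exceeding wild type's argues for raising K. Kinetics need separate parameters.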